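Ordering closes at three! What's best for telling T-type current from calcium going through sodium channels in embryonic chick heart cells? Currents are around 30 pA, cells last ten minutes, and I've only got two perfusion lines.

Order TTX, in the water-soluble citrate form. Embryonic chick cardiac sodium channels are blocked at nanomolar concentrations, unlike mammalian ones, so 1 µM should remove calcium current through them while sparing T-type. One milligram makes about three liters. Check now whether your order needs toxin paperwork, and add N-methyl-D-glucamine (NMDG) if you have none.

- Fill one line with sodium-free bath containing 5 to 10 mM calcium, and the other with the same plus TTX.
- Keep the internal sodium-free too, ideally with NMDG replacing cesium and potassium. Both can flow out through sodium channels and hide a small inward current, though how much in chick is uncertain.
- Hold at −100 mV and step to −40 mV every five seconds, skipping full IVs.
- Allow three minutes to settle, then two each for baseline, TTX and wash. Average the last ten sweeps of each, since 30 pA leaves little room for noise.

Current that disappears promptly in TTX is going through sodium channels, and recovery on washing argues against rundown. A transient current that survives TTX but vanishes when you hold at −50 mV is very likely T-type. If L-type intrudes, add 3 µM nifedipine to both lines.

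If TTX can't arrive in time, borrow nickel chloride and try 100 µM, treating block as suggestive of T-type because sensitivity varies by subtype. Skip mibefradil, which also blocks sodium channels.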